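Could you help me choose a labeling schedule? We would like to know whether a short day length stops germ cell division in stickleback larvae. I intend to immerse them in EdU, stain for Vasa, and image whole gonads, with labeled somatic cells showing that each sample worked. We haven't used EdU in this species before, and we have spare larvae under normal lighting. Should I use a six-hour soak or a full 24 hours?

Choose only after testing the soaks on germ cells that you know are multiplying. In larval zebrafish, even a day of immersion can leave multiplying germ cells blank while the soma labels well. Poor incorporation and stalled replication are both possible explanations, so longer is not necessarily safer. Labs differ in what they find, and for stickleback this is a risk to check.

1. Count Vasa-positive cells through whole gonads of untreated, normally lit larvae at several ages. Optical sections 5 µm apart are a reasonable starting point. Find an interval in which numbers clearly rise. This matters most, because it tells you that a negative would be false.
2. Within that interval, give about ten larvae each soak, with vehicle-only siblings alongside. Fix them all at the same age.
3. Stain for EdU, Vasa and phospho-histone H3 (pHH3). A zebrafish recipe to try is 4% paraformaldehyde overnight at 4°C, with pHH3 detected by an HRP-conjugated secondary and tyramide. Include a no-primary control.
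4. Score EdU separately in germ cells and soma. Count a germ cell as pHH3-positive when signal fills its nucleus, and compare exposed larvae with the vehicle group.

In zebrafish, pHH3 can mark enough germ cells to compare groups, but the fraction depends strongly on age and may be different in your fish. Match ages closely, and read it as a relative index rather than a division rate.

If a soak labels germ cells reliably, take the shorter one that does, and cut the exposure further if it lowers their pHH3 signal or numbers. Confirm any short-day negative with counts or pHH3. If pilot counts turn out flat and pHH3 is scarce, repeat at a stage with clear growth. If both soaks label only soma while germ cell numbers rise, use neither, and compare day lengths by counts and pHH3 in unexposed larvae.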